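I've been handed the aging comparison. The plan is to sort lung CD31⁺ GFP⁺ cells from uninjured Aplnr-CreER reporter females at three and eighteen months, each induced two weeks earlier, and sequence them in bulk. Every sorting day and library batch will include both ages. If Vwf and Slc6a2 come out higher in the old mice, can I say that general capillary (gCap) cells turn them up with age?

Batch effects would be everyone's first objection, but the ages are mixed across batches.

What bothers me is reading a change within cells from a total over cells. If my label catches more than one type, a different mixture can look exactly like regulation. These two genes are expressed in veins, so extra venous cells in old samples would make me overstate, or invent, a capillary response.

And the label does catch them. Some 4% of Aplnr-CreER-labeled cells in sections are in veins and arteries, perhaps with the smallest vessels uncounted. My sort is gCap-enriched, of unknown purity, and Gpihbp1 can't vouch for it because labeled venules express it too. Yet aged gCap cells really can upregulate Vwf and Slc6a2, so I couldn't declare contamination either.

I'll check Bst1, Amigo2 and Gja5, and locate Vwf and Slc6a2 in age-matched sections. I'll also pilot a CD157⁻ Kit-high gate at both ages, keeping the rejected fractions and judging it by Amigo2 and Gja5, which I won't have sorted on. I'll claim upregulation only if sections or single-cell profiles put the extra transcripts in gCap cells.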